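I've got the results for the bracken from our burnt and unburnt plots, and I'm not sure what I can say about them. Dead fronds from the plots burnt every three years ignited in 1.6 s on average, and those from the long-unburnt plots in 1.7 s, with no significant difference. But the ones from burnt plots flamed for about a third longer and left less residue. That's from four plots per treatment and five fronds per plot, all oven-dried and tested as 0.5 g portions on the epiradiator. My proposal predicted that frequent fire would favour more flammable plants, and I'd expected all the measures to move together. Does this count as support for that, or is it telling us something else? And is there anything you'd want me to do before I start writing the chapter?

It's partial support. Longer flaming and less residue suggest more sustained, complete burning, and flammability components often vary independently. The ignition times may really be similar, since 1.6 s is plausible for dry, fine fuel and measurable on video. You can't claim selection, though, since bracken is clonal and growing conditions could explain the pattern.

Before writing, I'd do three things:

1. Analyse plot means (four per treatment) or use plot as a random effect, and report confidence intervals.

2. Check that ignition delays clearly exceeded placement time and timing error, because fine fuel laid directly on the disc can light too quickly to reveal a difference. If they did, report no detectable difference. If not, retest spare fronds on mesh about 1 cm above the disc, with a pilot flame if they only smoulder, or call ignition unresolved.

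3. Check that frond age and the proportion of stalk were comparable, and measure ash content, since older, weathered litter or mineral differences could explain both effects.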